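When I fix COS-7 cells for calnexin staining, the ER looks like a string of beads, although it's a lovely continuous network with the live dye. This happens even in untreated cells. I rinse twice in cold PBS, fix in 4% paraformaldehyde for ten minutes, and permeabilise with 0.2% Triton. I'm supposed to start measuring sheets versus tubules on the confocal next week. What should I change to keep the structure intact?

Drop the cold PBS rinses and use warm fixative containing glutaraldehyde. ER tubules are sensitive to chilling, and paraformaldehyde alone crosslinks slowly enough for them to break into beads.

Remove the medium and immediately add 3% paraformaldehyde plus 0.1% EM-grade glutaraldehyde in PBS or PHEM at 37°C. Use methanol-free paraformaldehyde and fix for 10 to 15 minutes. Rinse, quench autofluorescence with freshly made 1 mg/ml sodium borohydride in PBS for seven minutes, and wash three times. Permeabilise with 0.1% Triton for five minutes, then block in 3% BSA and stain as usual.

The quickest check is to watch cells expressing a fluorescent ER marker while you fix them on the microscope. Your live dye may serve up to permeabilisation. If beads appear during fixation, raise glutaraldehyde to 0.2% and check the buffer strength. If they appear only after detergent, switch to 0.05 to 0.1% saponin and keep it in the antibody solutions. If the marker stays continuous but calnexin looks dotted, labelling is too sparse, so try more primary antibody overnight or less glutaraldehyde, which can mask epitopes.

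Should calnexin remain patchy, measure live cells with your dye or a modestly expressed luminal ER marker. Either way, image the thin cell periphery at about 70 to 90 nm per pixel, and bear in mind that dense tubules can look like sheets by confocal.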